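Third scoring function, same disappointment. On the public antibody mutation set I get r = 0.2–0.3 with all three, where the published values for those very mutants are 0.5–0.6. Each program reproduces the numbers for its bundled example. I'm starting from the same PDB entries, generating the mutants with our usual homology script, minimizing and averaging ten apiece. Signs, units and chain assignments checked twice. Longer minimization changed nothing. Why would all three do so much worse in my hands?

I'd suspect the homology script, since all three programs share its models and a benchmark tests the builder and score together. It may shift the complex or sample too few conformations, leaving shared errors that minimization, side chain repair and averaging cannot undo.

1. Run a wild type sequence through it and superimpose the result on the crystal structure. Look for backbone movement, changed interface rotamers and lost disulfides.
2. Confirm that mutations land on the intended residues, because renumbering can mishandle antibody insertion codes.
3. Check that wild type and mutant receive identical preparation.

The quickest test is to rerun about 30 mutants directly from the crystal structures using each program's own mutation routine. Before rejecting any score, also rebuild those mutants and their parents with Rosetta, averaging 10 to 20 models each with templates, minimization and scoring unchanged. If either route recovers the correlation, confirm on the remaining mutants and drop the script for this job. Otherwise, compare your individual predictions with the authors' and check whether they pooled complexes or excluded outliers.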